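A fly geneticist would naturally assume that a genetic tool meant for GABA-releasing neurons acts only in those neurons. According to today's reading, one such tool also reaches the larva's insulin-producing cells, which regulate growth. A change in body size can therefore be pinned on the wrong cells.

Yeast workers have similar trouble with Annexin V, a stain for membrane wounds. The lipid it detects is also exposed at ordinary division scars, so counting every patch exaggerates damage until a second stain reveals the scars. In both cases a label covers more than its reputation says, and the intended group inherits the surplus.

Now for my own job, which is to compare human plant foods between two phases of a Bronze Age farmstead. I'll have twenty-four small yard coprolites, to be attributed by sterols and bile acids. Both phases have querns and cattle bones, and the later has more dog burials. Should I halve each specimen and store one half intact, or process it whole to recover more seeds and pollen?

The lipid profile is my label, and dog droppings could be my insulin cells or division scars. Coprolites that look human chemically can contain abundant dog DNA. Shared meals or faeces-eating might explain that, though neither is established and the error rate is unknown. If more dogs contributed later, I could mistake their scavenging for a change in human diet. Unlike a scar's ring, however, dog DNA isn't decisive, since it could come from dog meat or contamination. I should set conflicts aside without declaring them canine.

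I'll halve them, because lipids leave the producer unsettled and I need clean interior for host DNA. Every candidate gets tested, whatever its appearance: about 0.25 g extracted, 2–4 million shotgun reads, and dog and human counts compared with blanks and sediment. I'll check for short fragments and terminal C-to-T damage. Specimens whose DNA and lipids agree on a human source enter the phase comparison, and dog-dominated ones are listed separately as possibly canine.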